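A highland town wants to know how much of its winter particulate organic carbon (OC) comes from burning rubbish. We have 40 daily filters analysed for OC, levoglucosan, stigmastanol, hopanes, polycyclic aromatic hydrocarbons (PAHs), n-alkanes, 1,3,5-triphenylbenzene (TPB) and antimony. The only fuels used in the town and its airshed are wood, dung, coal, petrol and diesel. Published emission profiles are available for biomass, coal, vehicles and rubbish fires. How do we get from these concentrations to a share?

Each source j deposits an amount of OC, S_j, carrying marker i at a marker-to-OC ratio F_ij. If the markers survive transport, their contributions add:

C_i = Σ_j F_ij S_j + error.

Chemical mass balance finds the S_j that minimise Σ_i (C_i − Σ_j F_ij S_j)²/V_i. The variance V_i = σ²(C_i) + Σ_j S_j² σ²(F_ij) is updated as the fit iterates. TPB supplies just one term in this sum, so the rubbish estimate also responds to shared PAHs and alkanes.

Now suppose a real source k is omitted. Its markers remain on the filter, and a source j that takes over marker i needs extra OC of roughly S_k × F_ik/F_ij. This ratio can be large for PAH-rich natural gas or LPG exhaust. Where those fuels are burned, their profile belongs in the base run even at 1–2% of OC, because omission can inflate rubbish burning by around half with little change in fit. That size is thinly documented and is checked by fitting both ways.

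Here the airshed uses only wood, dung, coal, petrol and diesel. Thus S_gas is zero, there are no gas PAHs to reassign, and the usual source list is right.

1. Fit biomass, coal, vehicles and rubbish, using TPB, PAHs, odd and even alkanes and the other organic markers.
2. Examine R², χ², collinearity and residuals, particularly any overprediction of TPB. Read the modified pseudo-inverse normalized matrix to see which species drive rubbish burning.
3. Swap rubbish and biomass profiles one at a time, letting stigmastanol guide the inclusion of dung.
4. Compare TPB with antimony as a qualitative check, expecting only moderate correlation.
5. Report S_rubbish divided by measured OC, with the range from the swaps. Report measured OC minus Σ_j S_j as unapportioned.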